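"Deleting the gene does nothing" would be a hasty reading of one conditional Atf4 mouse line. DNA inserted to allow deletion already disrupts splicing, so controls carrying two copies lack the protein too.

Likewise, a protein that bursts red blood cells can seem harmless beside buffer alone. Cells also burst in plain buffer, while added protein can protect them, probably by coating surfaces. Too much background is then subtracted. Both baselines have already moved in the treatment's direction.

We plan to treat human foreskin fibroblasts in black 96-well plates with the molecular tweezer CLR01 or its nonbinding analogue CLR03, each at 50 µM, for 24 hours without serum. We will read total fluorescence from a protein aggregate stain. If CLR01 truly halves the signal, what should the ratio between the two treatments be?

This ratio also rests on a control that is itself an intervention, and any signal it removes will shrink the apparent effect.

| Case | Baseline | Its own action |
|---|---|---|
| Mouse | Undeleted allele | Abolishes the protein |
| Blood | Buffer | Permits extra lysis |
| Fibroblasts | CLR03 | Lowers viability |

Expect a ratio above 0.5. If CLR03 removed, say, 30% of the cells, it would be 0.5/0.7, suggesting only 29% inhibition.

CLR03 can be more toxic than the active tweezer. Under these conditions it lowers MTT viability above about 16.7 µM, though the exact onset is uncertain, whereas CLR01 is tolerated at 50 µM. Titrate both by MTT and nuclear counts, accepting doses that retain 90% of vehicle viability. Match them within that range, for example at 5 and 15 µM, and compare 50 µM CLR01 with vehicle.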